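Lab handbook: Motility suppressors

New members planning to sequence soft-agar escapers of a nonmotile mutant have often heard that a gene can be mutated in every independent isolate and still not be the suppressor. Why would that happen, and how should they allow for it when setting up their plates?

Soft agar selects on normal cells too. In Listeria monocytogenes EGD-e, fliM mutates in both wild type and rsbX-deletion escapers, probably as assay adaptation.

1. Sequence identically selected wild type, because this exposes recurrence that doesn't require the defect.
2. Group escapers' changes by pathway, because suppressors can scatter, as the probable ones do across Listeria's SigB pathway.
3. Demote shared genes without discarding them, because suppressors can also benefit wild type.
4. Rebuild alleles singly and together in the unselected mutant, and score early, because new mutants will emerge. Credit whatever restores motility.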